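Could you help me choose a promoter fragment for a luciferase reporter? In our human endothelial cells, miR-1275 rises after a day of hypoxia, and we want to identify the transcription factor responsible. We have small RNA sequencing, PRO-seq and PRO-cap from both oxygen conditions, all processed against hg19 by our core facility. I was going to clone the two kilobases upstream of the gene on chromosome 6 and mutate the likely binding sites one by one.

First search a telomere-to-telomere assembly with the mature miR-1275 sequence, because you need to know which locus makes the RNA before choosing its promoter. Do not use the annotated hairpin as the query, since its flanks may belong to the wrong locus.

A sequence of length L has about 2G/4^L chance matches in G bases, or roughly 0.4 for this 17-nucleotide RNA in humans. It also matches a transcript of about 50 nucleotides from the ribosomal DNA (rDNA) spacer promoter, and hg19 omits most rDNA. Your reporter could therefore test DNA unrelated to the induction. Treat each match as a candidate and continue as follows.

1. Get the raw reads and realign them with multimappers retained and rDNA filters off. Quantify against one complete rDNA unit of about 45 kilobases, including the intergenic spacer, plus the chromosome 6 locus and housekeeping controls. Hundreds of repeats collapse onto that unit, so its signal is not a per-copy rate.
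2. Examine both candidates on the correct strand in both oxygen conditions. PRO-cap marks starts and PRO-seq marks nascent 3′ ends. Look for boundaries that fit the RNA, and distinguish loci using reads that extend beyond the shared sequence.
3. Confirm those boundaries in another cell type.
4. Delete the chromosome 6 hairpin in a clonable endothelial line that shows the induction. Measure mature miR-1275 in sequence-confirmed clones and parental cells under both conditions, with a synthetic RNA pool lacking the target as the blank.

The last step is necessary because transcription does not prove mature RNA production. Findings on the origin of miR-1275 conflict, so check it in your system. If deletion removes the induced RNA, build your reporter around the chromosome 6 start site. If induction persists, investigate the spacer promoter and any other matches before mutating binding sites.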